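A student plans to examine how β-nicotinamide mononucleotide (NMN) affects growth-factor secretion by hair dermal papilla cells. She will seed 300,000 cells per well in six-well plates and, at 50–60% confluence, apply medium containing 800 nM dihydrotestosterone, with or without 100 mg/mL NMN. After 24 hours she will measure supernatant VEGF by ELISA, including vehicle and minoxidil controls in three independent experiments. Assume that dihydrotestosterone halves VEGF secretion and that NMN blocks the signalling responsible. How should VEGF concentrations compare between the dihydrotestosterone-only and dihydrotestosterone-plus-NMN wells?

Let's convert the dose before following the signalling. NMN is about 334 g/mol, so 100 mg/mL is roughly 300 mM, whereas cell experiments generally use around 0.1 to 1 mM. Our medium is about 300 mOsm/kg, and we are adding at least another 300. If we use the free acid, it also overwhelms roughly 25 to 45 mM bicarbonate. Neutralising it adds sodium and pushes the total towards 900 mOsm/kg.

Now we compare timescales. Cells lose water within minutes, shrinking towards half their volume or less, and protein synthesis falls soon afterwards. VEGF needs hours to accumulate. We could expect adaptation to perhaps an extra 100 mOsm/kg, but an abrupt doubling or tripling held for 24 hours is likely to kill many cells. Stress induction or leakage might contribute some VEGF, but probably too little to replace a day's secretion. The vehicle and minoxidil wells do not control for any of this.

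If vehicle is 100%, we expect about 50% with dihydrotestosterone alone, and most likely less, possibly near background, with NMN added. Toxicity will mask the assumed rescue. She should check whether the units were meant to be 100 µg/mL, about 0.3 mM, then run a dose series around that with matched pH and osmolality, normalising VEGF to viable cell number.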